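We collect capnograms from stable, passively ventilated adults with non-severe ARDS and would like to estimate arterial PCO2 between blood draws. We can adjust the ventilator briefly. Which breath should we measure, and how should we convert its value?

Measure the first breath after a 10-second end-inspiratory hold, in patients who tolerate pausing. Allow 4 seconds for expiration, read the end of the plateau, then restore your settings.

No conversion is needed. Ordinary breaths read roughly 10 mm Hg low, but this one averages 1–2 above arterial, with an SD of about 3. The baseline gap does not persist as fixed dead-space dilution, so adding it back would overestimate PaCO2. Evidence remains limited, so compare with blood drawn just before some holds, and keep blood gases for tight control.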